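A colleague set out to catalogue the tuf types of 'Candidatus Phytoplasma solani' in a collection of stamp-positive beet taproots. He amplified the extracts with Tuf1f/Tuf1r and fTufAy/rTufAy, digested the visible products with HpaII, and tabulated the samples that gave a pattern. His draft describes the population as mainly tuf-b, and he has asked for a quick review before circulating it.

The largest gap is the infected roots missing from the table. This assay may lose close to half of beet infections, so the remainder cannot be assumed to represent the collection.

Before making fresh extracts, he should put the existing DNA from every weak or negative sample through fusAF1/tufBR1, then through a semi-nested round with fusAF2/tufBR1. This can bring coverage close to complete. Experience with it is limited and the reason for the failures is unknown, so he should record his own recovery and try a subset before adopting it as his sole assay.

The tuf-b conclusion is also premature, because HpaII cannot distinguish that type from tuf-d. Each product needs two digests, one with HpaII at 37°C and another with TaiI at 65°C, resolved on 8% polyacrylamide. Amplicon lengths differ between the systems, so each requires its own tuf-a, tuf-b and tuf-d reference products.

Finally, he should confirm representative calls by sequencing. Roots that fail both systems belong in the table with their stamp genotypes, since removing them could hide diversity.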